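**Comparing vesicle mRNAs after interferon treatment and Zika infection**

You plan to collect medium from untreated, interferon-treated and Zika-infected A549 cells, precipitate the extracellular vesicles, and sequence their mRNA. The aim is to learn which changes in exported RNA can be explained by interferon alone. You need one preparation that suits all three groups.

The usual first attempt is to heat the infected medium, obtain a negative plaque assay, and precipitate everything.

**Why this falls short.** Loss of infectivity does not show loss of viral RNA, and any left in the pellet may be counted as cargo. Heating only one group also confounds infection with handling. For at least one West Nile strain in A549 medium, heat leaves RNA traces, while heat with RNase A present leaves none detectable by endpoint RT-PCR. Whether Zika behaves the same way has to be tested.

**Pilot the combined treatment.**

1. Clarify one infected harvest at 5,000 × g for 1 hour at 4°C, and divide it in two.
2. Add RNase A to both portions at 1 U/mL. The enzyme must go in before heating.
3. Incubate one at 56°C for 30 minutes and the other at 37°C. The second remains infectious.
4. Spin both at 3,000 × g for 15 minutes at 4°C, and precipitate the supernatants with ExoQuick-TC.
5. Add equal spike-in RNA at lysis. Measure Zika RNA and two or three host vesicle mRNAs by RT-qPCR, normalised to the spike-in.
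6. Keep heated material in containment until a plaque assay confirms inactivation.

**Why measure host RNA?** Treated West Nile preparations still yield sequenceable mRNA, but the share that survives has not been determined. Comparing your three groups would miss any loss common to them all.

**What to do next.** If Zika RNA persists, do not count on a longer incubation, since an hour is not known to beat 30 minutes. Try gradient or antibody separation, as you should if host mRNAs drop steeply or unequally. If Zika RNA is found only in the unheated portion and host levels match, apply the heated digestion to all three groups, and admit each preparation to sequencing once its viral RNA test is negative.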